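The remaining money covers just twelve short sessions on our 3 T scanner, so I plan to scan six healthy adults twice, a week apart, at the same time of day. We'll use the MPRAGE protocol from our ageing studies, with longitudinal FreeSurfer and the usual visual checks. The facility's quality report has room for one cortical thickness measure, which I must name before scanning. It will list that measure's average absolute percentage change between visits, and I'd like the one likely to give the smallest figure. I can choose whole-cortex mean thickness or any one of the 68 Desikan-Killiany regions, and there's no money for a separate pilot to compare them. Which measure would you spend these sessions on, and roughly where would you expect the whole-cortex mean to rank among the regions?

Much of the change between scans a week apart will come from small errors in placing the white and pial surfaces, since healthy adults should have almost no lasting anatomical change in that time. Those errors partly cancel when averaged, and the whole-cortex mean averages over the most surface. Regions also suffer from shifting labels. A strip of cortex assigned to the precentral gyrus on one visit and the postcentral on the next can alter both regional values while staying inside the overall mean. Longitudinal FreeSurfer reduces this problem, but what remains favours the mean.

Averaging cannot remove changes shared across the brain, such as those from motion, hydration or image contrast. Your fixed protocol, matched time of day and visual checks limit these, and regions inherit them too, with their own local noise on top. A large region could still win if it were less sensitive to the shared changes, so the mean is not guaranteed first place. However, nothing you have described identifies such a region in advance.

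Using percentages might seem to favour thick cortex, because the same error is divided by a larger number. But thick regions such as the entorhinal cortex and temporal pole are small and difficult to segment, which should more than cancel that advantage. Large regions such as the superior frontal gyrus are more credible rivals. With only six pairs of scans, a few may beat the mean by chance, though that does not make any one of them a better bet beforehand.

I would name whole-cortex mean thickness and run the twelve sessions as planned. I expect it to rank first or within the best handful of the 69 measures, with a change of roughly half a percent to one percent. I am confident that it is the best advance choice and will beat most regions, and less sure of its exact rank or figure.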